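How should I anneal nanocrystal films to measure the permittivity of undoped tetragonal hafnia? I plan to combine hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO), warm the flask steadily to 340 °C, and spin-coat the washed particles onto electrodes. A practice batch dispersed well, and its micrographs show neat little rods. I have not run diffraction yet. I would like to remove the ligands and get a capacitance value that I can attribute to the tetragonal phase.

Fix the synthesis before you choose an anneal, because your rods are very probably monoclinic. That is the normal product when those precursors are warmed gradually in TOPO, so you would be assigning your capacitance to the wrong phase.

Make a new batch with the solvent preheated. Take 10 g of degassed TOPO to 340 °C under argon with nothing else in it. Have 2 mmol of each precursor already mixed and sealed in the glovebox, then pour the powder in all at once against flowing argon while stirring rapidly. Work behind a shield in a hood, as the fumes are corrosive and flammable. Start with two hours at temperature, cool to roughly 80 °C, and wash with acetone. You should obtain rounded tetragonal particles about 4 nm across, or a bit smaller if you add at 390 °C. Their surface energy is thought to stabilize the phase.

Whether that phase survives film processing is untested, so I cannot give you a safe anneal. Collect diffraction on the powder, after ligand removal, and after each heat treatment before interpreting any capacitance.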